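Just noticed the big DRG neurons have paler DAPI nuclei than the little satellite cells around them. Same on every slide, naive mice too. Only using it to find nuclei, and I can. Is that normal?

Yes, that's completely normal. Large DRG neurons have big nuclei with loosely packed, transcriptionally active chromatin, so the DAPI signal is spread thinly. Satellite glia pack the same amount of DNA into a much smaller nucleus and look far brighter. In mouse neurons you'll often see a few bright spots of heterochromatin and a dark patch where the nucleolus sits, which are normal too.

Since you can find the nuclei, there's no need to change your staining. The difference is actually handy, because a large, round, pale nucleus is a good sign that you're looking at a neuron. Some big neurons will show no nucleus at all, simply because the section missed it.

If you ever automate detection, a threshold tuned to the bright satellite nuclei will tend to miss the neurons, so outline those with NeuN or a fluorescent Nissl stain. For now, just turn up the display brightness if you want them easier to see, and carry on.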